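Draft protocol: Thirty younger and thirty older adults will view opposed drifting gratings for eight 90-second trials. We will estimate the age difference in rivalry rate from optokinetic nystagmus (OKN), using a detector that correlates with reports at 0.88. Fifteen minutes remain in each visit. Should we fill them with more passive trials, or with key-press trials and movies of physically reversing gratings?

Comments: The size of the age effect rests on an indirect tally. When a tally loses a fixed proportion of events and gains a constant background, differences contract. Collecting more of it only makes the wrong answer more precise.

If older adults switch more slowly, their rates would be pulled toward those of the young, and ageing would seem to matter less than it does. Limited evidence shows OKN overcounting slow switchers and undercounting fast ones despite high correlations, probably through those two errors. Take the second option.

1. Record OKN during both added tasks in both groups. Count reference switches only between different exclusive percepts.
2. Regress OKN rate on reference rate to estimate the detected fraction (slope h) and false detections (intercept f), checking against the movies.
3. Match events within about 1.5 seconds, centred on the typical lag, before attributing misses to brief percepts.
4. Compare h, f, blinks and tracking loss between ages.
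5. If errors are shared, divide the gap by h. Otherwise, correct each group as (rate − f)/h. Report raw values alongside.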